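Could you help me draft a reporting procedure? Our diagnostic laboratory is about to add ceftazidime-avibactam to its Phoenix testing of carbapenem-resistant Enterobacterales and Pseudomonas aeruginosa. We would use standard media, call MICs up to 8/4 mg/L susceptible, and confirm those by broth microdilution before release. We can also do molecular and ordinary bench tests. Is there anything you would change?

Make release depend on a direct test for metallo-β-lactamases (MBLs). Avibactam cannot inhibit them, but Phoenix still calls some VIM and NDM producers among these organisms susceptible. Microdilution also misses some VIM producers, so your confirmation can repeat the error.

1. Release resistant results as they stand.
2. Before releasing a susceptible result, run PCR for NDM, VIM and IMP, whatever the species. Low zinc hides resistance in some VIM and NDM producers. That is not established for IMP, but avibactam does not inhibit it either. When PCR is unavailable, try a lateral flow assay first.
3. If the test is negative, report as usual within its coverage. If it is positive, label the susceptible result unreliable and contact the treating team.
4. Test positives by EDTA-modified carbapenem inactivation. Prepare two suspensions in tryptic soy broth, adding EDTA to 5 mM in one. Incubate each with a 10 µg meropenem disk for four hours. Place the disks on a lawn of E. coli ATCC 25922 and incubate for 18 hours.
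5. Read the disk without EDTA first. A small or absent zone means carbapenemase activity. Only then compare the EDTA disk, where an increase of 5 mm or more indicates a working MBL.
6. If MBL activity is not evident, leave the warning in place. A serine carbapenemase in the same isolate can mask it, or the gene can be broken. Sequence the gene and verify any defect to exclude an artifact.
7. If the enzyme works and you want to investigate zinc, compare unsupplemented MICs with those at several zinc sulfate additions from 0.0682 to 0.1706 mM. Use replicates, control strains and growth controls. Most such isolates become resistant on Phoenix and Micronaut-S, though staying susceptible does not rule out an MBL. Keep these unvalidated values off patient reports.

When gene and activity tests show only a serine enzyme, such as KPC, release the susceptible result normally.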